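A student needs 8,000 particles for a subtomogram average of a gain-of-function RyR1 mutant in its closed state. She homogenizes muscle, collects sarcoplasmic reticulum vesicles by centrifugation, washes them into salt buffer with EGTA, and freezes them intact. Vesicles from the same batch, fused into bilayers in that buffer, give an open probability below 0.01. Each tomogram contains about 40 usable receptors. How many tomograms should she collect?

These receptors are frozen in their own membrane and have never been solubilized. A sensitized mutant can be silent in bilayers yet mostly open on grids after extraction into CHAPS with lipid, probably because that environment favors opening. Here there is no detergent to supply that push, and the recording and imaging buffers match. The resting measurement is therefore the appropriate starting estimate.

The collection size follows from counting. Freezing catches each receptor in whichever state it occupies, so the fraction of closed particles, f, approximates the fraction of time one channel spends closed. With open probability P, this gives f ≈ 1 − P, or at least 0.99.

A tomogram with p usable receptors contributes p × f closed ones. Collecting T tomograms yields T × p × f, and setting this equal to the target N gives T = N/(p × f).

Thus T = 8,000/(40 × 0.99), or just over 200 tomograms. She should add her usual allowance for failed tilt series, collect the data, and classify as normal, expecting the closed state to dominate.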